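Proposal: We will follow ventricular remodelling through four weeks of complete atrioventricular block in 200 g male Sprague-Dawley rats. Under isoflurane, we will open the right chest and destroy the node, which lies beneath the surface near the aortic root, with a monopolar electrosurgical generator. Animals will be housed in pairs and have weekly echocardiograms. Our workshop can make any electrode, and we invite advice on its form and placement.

Review: A buried target invites you to push an instrument down to it, and that instrument must come out again after heating. Tissue coagulated around metal tends to grip it, so withdrawal can turn a neat puncture into a tear.

Here the instrument would be a needle, and the torn tissue would be the wall of a beating heart. You could see block on the monitor and still lose the rat to bleeding within the hour, long before its first echocardiogram.

Lasting block does not require penetration. Ask the workshop for a straight wire, 0.8 mm wide and about 3 cm long, with one end polished round. The width matters, because a 2 mm tip usually touches the aorta and causes fatal hemorrhage. Retract the right auricle with a pointed cotton swab, find the fat pad at the aortic root, and rest the tip on the muscle between pad and aorta, clear of the vessel. Deliver 20 W for 5 seconds in coagulation mode, repeating once if there is no block after a minute. Results differ between laboratories, and some succeed with needles, so please add a pilot that counts four-week block among all operated rats.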